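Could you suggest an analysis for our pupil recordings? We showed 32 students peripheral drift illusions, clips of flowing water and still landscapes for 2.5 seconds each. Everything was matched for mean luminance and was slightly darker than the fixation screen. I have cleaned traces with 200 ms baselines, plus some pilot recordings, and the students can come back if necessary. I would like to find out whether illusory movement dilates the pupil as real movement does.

Pupil responses to equally luminous categories can part company just 350-500 ms after onset, and illusions may briefly constrict the pupil while clips dilate it. The customary removal of the first second could leave you mistaking recovery for simple dilation.

Use the entire 2.5 seconds for your main measure, averaging the change from baseline identically in each condition. Next, regress diameter on time across roughly 400-650 ms and compare each student's slopes between categories. A downward slope identifies constriction even when the average is near zero. Those timings are not firmly established, so check where your pilot curves separate. Publish the complete curves and say whether losing the first second would change your answer.

Then invite the students back to view each illusion and a version that looks stationary, with similar luminance, colours, shapes, contrast and spatial frequency. Collect motion ratings after recording, and compare those who did and did not see the same image move, checking that they fixated equally well. Attribute a dip to perception only if these controls support it.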